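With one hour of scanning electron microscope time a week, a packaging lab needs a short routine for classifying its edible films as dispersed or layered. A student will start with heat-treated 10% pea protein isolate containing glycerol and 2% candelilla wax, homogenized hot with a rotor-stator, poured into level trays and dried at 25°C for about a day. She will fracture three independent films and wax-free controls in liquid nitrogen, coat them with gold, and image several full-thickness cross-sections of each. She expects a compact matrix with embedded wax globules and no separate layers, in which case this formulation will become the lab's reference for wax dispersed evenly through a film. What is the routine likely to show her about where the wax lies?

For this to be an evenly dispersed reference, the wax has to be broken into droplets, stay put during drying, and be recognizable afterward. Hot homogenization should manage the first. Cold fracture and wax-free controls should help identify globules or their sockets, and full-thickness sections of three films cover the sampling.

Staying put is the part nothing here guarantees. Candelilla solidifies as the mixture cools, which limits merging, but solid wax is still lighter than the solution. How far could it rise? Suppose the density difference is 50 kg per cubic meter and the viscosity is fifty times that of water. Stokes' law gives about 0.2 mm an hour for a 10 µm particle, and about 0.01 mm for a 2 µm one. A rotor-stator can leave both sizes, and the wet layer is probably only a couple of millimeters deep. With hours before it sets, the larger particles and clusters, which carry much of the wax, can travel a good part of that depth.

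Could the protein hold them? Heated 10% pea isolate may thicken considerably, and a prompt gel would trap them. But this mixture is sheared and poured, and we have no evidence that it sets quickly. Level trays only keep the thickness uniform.

So some wax probably reaches a surface, and I need to reconsider whether she'd recognize it there. I've been counting on round shapes to give it away. Once it's packed into a thin coating, it may break along with the protein, and after gold coating she'll see mainly the contours of that break. Finding no boundary wouldn't tell her that the composition is the same throughout.

I can't work out from the recipe how such a coating will look or where it will all end up. What has been found experimentally is that fractures can appear compact and unlayered even with wax concentrated at both faces, the bottom included. That comes from a narrow range of formulations, so I'd treat it as likely here and test it.

I expect her to get the globules and seamless matrix she hopes for, and to be misled if she calls that even dispersion. I'd dye the wax with Sudan III before mixing and add optical cross-sections to the routine, looking along both the air side and the tray side for stained bands. If either has one, the film is partly layered and shouldn't be the lab's reference, however uniform its fracture looks.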